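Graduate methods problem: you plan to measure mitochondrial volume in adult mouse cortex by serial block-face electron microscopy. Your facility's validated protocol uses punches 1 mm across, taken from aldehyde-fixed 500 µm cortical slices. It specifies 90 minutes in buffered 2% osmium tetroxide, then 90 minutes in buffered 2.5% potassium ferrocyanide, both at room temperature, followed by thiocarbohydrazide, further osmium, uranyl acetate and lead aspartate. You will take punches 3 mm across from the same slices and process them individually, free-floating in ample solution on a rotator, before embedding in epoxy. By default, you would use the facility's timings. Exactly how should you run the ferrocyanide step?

My punches are three times wider than the facility's, and diffusion time scales with distance squared, so my first thought is a ninefold longer incubation. But the distance that matters is to the nearest surface. Both punches are discs 500 µm thick, with their deepest tissue 250 µm from a face. Even in the small punch, the rim is 500 µm from the centre and contributes less than the faces do.

Could losing that contribution matter? If I guess an effective diffusion coefficient of 100 µm² per second in fixed tissue, distance squared over diffusivity gives about ten minutes. Osmicated membranes and consumption by reaction could slow this considerably, but an advancing reaction front would still reach the midplane from the faces first in either punch, so the facility's validation covers essentially the same journey.

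I also need to consider what the bath does while it penetrates. Ferrocyanide reduces the osmium already in the tissue and changes where it deposits, while the osmium-free solution lets soluble osmium escape. A longer or stronger treatment could therefore alter membrane contrast and what remains for thiocarbohydrazide to bind. Since I need clear mitochondrial boundaries and enough metal to limit charging, I cannot treat extra time as harmless insurance.

Nine times as much tissue will consume more reagent and carry over more osmium, but each punch has ample solution to itself. A broad disc lying against the vial could lose access through one face, doubling the diffusion path, but free flotation on a rotator prevents that. The buffer and its osmotic effects are unchanged, so I have no reason to expect different mitochondrial swelling or shrinkage.

I see little risk of an understained core from the extra width. I will run the step as specified, with 90 minutes in buffered 2.5% potassium ferrocyanide at room temperature, free-floating on the rotator, after the first osmium incubation.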